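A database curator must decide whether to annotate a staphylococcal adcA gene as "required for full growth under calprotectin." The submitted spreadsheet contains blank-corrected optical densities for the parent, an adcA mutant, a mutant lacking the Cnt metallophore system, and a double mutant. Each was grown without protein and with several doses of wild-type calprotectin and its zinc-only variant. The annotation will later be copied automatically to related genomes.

Question 1. Which readings should decide the annotation, and why?

The wild-type readings should decide it. The variant leaves manganese and ferrous iron available, which is thought to make Cnt less effective at supplying zinc. AdcA can then become necessary for full growth even where it is dispensable under native calprotectin. Binding less zinc does not make the variant a milder version of the same test.

Question 2. What should the curator calculate?

For every strain, she finds R, the density with protein divided by the density without. She then calculates 1 − R(mutant)/R(parent) for each protein and dose, without pooling. A reproducible defect with wild-type protein supports the annotation.

Question 3. What should she record if only the variant produces a defect?

She should record that AdcA supports growth under zinc restriction when other metals remain available. If the double mutant fares worse than either single under wild-type protein, she can also note overlapping functions. Because this pattern rests on little evidence, related organisms need their own tests, particularly those lacking a broad-spectrum metallophore.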